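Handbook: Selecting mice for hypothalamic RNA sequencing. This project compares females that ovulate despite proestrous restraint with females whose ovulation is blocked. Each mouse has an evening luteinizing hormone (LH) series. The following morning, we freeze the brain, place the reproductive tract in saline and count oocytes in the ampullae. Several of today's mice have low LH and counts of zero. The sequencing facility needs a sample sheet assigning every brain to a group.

Search both oviducts completely before assigning groups. A mouse that ovulated early can have low evening LH and oocytes already past the ampulla. Labeling her blocked would mix different physiological states in the expression comparison.

1. Keep the tracts, because frozen brains cannot resolve ovulation status.
2. Confirm that controls have cumulus-enclosed oocytes in swollen ampullae, which validates the collection time.
3. Under a dissecting microscope, tease each apparently empty oviduct open down to the uterus. Record oocyte number and position, since position is your clue to timing.
4. Label ampullary oocytes as approximately normal timing and lower oocytes as suspected early ovulation. Keep these groups separate, because their hormonal histories may differ.
5. Reserve "no ovulation detected" for two fully searched, empty oviducts, remembering that later ovulation was still possible. Flag damaged tracts, which can lose oocytes.
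6. Enter surge status separately, because it can disagree with the dissection.

If the tracts were discarded, mark the zeros as unresolved. Those brains support a comparison of normal and disrupted ovulation, but cannot define an expression signature of blockade.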